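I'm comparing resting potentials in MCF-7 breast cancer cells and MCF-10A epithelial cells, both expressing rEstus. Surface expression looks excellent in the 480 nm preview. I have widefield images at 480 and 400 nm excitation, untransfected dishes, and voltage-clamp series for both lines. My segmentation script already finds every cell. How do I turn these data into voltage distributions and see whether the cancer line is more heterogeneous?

Replace the filled cell masks with thin peripheral bands. Interiors that look empty at 480 nm can contain sensor that glows at 400 nm and ignores surface voltage. It pushes each cell's estimate positive by a different amount, which would look exactly like heterogeneity. Your untransfected dishes lack sensor and cannot correct it.

1. Skip the first second of illumination, then trace each rim at 480 nm.
2. Check the tracing at 400 nm, cutting out poorly localized segments and any touching internal spots.
3. Average the same remaining pixels in each channel, subtract each background carefully, and take R = F480/F400.
4. Process the clamp series identically, with matching optics and buffered pH, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
5. Calculate V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], flagging values near the plateaus.

This advice rests on qualitative HEK293T observations, so examine both channels in each line. Before interpreting the spread, confirm that 1 µM gramicidin draws both distributions tightly toward 0 mV.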